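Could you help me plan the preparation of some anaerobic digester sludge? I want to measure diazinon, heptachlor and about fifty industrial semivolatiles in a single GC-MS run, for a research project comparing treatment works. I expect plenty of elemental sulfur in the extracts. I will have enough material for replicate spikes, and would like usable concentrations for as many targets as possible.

Most people would reach for tetrabutylammonium sulfite, having read that copper powder may affect pesticides. With your long list, that could cost you. In solvent, the bottom tenth of semivolatiles recover below about 50% with sulfite, against below about 80% with coarse copper. Your two pesticides come through the granule treatment at roughly 80–90% in clean solution.

Start with 10–40 mesh copper, at least 99.9% pure. Activate it in concentrated hydrochloric acid and give it three rinses each of ultrapure water, methanol and dichloromethane. Spoon in about half a teaspoon at a time until the latest addition stays bright. Refrigerate overnight, and add more if it darkens further.

Performance in sludge extract isn't established, so spike three aliquots at working levels before cleanup. Treat a blank and an unspiked aliquot too, subtract the unspiked result, and compare the remainder with your addition. Calibrate for matrix enhancement, which can mask losses, and inspect m/z 64 and 256 for leftover sulfur.

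If sulfur is gone and recoveries suit you, stay with copper. If not, try sulfite on fresh extract from the same pool, and choose by the weakest analytes as well as the median.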